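In supernatants from activated macrophages, an ELISA sold as specific for prostaglandin E2 (PGE2) can read notably higher than liquid chromatography with tandem mass spectrometry (LC-MS/MS). Taking the ELISA value as an absolute concentration, for example to choose a matching dose of synthetic PGE2, can therefore mislead. Results differ between labs, so check for this gap in your own system.

One possible cause is that the antibody also detects other cyclooxygenase (COX) products, several of which rise alongside PGE2. Alternatively, the assays may be calibrated differently because of mismatched standards or an effect of the culture medium. Losing the signal with a COX inhibitor does not show specificity, because PGE2 and the related lipids fall together.

When the absolute concentration matters, use isotope-dilution LC-MS/MS, which measures the lipids separately. It needs specialist equipment, and its accuracy here has not been compared with ELISA's against known PGE2 concentrations. Snap-freeze supernatants immediately and add 2.1–2.9 ng of deuterated PGE2-d4 per 1 mL sample before extraction. Confirm that PGE2 separates chromatographically from PGD2, which has the same mass. Quantify the PGE2/PGE2-d4 ratio against a standard curve run alongside.

Before relying on absolute values, split three or four stimulated supernatants between both methods. Include supernatant from stimulated cells treated with the COX inhibitor indomethacin, with and without a verified PGE2 spike near your sample level. If either method misreads the spike, recalibrate it with verified PGE2 in matching medium and repeat. If both read the spike correctly but ELISA reads your samples consistently higher, use LC-MS/MS for concentrations. If both read it correctly and the samples agree, keep using ELISA for that kit, cell type and treatment.

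The gap is established for one kit with mouse bone marrow-derived macrophages stimulated with Pam3CSK4 for 24 hours. Other kits, cells and stimuli may also be affected. ELISA remains suitable for showing that stimulation strongly raises prostaglandin output or that COX inhibition lowers it. If the antibody does cross-react, however, trends may mislead when a treatment redirects synthesis between prostaglandins. ELISA can also quantify pure PGE2 against verified standards in the same buffer.

Use ELISA for the direction of large changes, and report unvalidated values as immunoreactive prostaglandin. When your conclusion depends on the absolute PGE2 concentration, use LC-MS/MS checked with a known spike, unless your ELISA has passed the comparison above.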